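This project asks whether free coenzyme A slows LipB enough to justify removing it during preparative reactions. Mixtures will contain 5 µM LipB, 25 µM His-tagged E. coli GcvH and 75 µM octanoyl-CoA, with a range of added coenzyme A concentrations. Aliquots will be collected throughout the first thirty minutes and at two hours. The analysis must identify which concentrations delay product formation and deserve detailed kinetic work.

Most analysts would start with native gels or send every aliquot for chromatography, assuming that SDS-PAGE cannot detect 126 Da on a 16 kDa protein. That assumption fails for small, acidic GcvH, whose octanoylated form runs distinctly below the apo form. We will therefore screen on 12% SDS gels, where we expect clearer separation than on 12% native gels.

Aliquots will be stopped in SDS loading buffer at 1× final. Running conditions will be accepted once a mixture of apo protein and endpoint product resolves into two bands. Every gel will carry apo and no-enzyme controls for band assignment.

Within each lane, conversion will be the lower band's intensity divided by the sum of both GcvH bands, with LipB excluded. Because the shift is established only as a qualitative readout, known mixtures will provide a calibration curve. Corrected conversion will be multiplied by 25 µM and plotted against time, and early slopes will be compared with the reaction lacking added coenzyme A.

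Separate aliquots quenched in 0.1% trifluoroacetic acid will be analyzed by C18 HPLC at 220 nm to verify any slowing and obtain kinetic constants.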